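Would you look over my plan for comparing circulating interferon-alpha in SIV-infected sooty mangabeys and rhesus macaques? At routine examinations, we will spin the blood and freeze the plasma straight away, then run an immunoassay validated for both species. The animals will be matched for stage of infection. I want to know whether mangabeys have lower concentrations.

Your plan is sound. Processing delays and late brefeldin A are suspected of lowering the signal when cells are stimulated in culture and stained for interferon-alpha. You are measuring cytokine already released in the animal, in plasma frozen at collection, so neither concern applies. Thaw each aliquot once, run coded duplicates with both species on every plate, and include standards and blanks. Report values below the quantification limit as such, and compare the groups using one value per animal. If mangabey readings are lower, conclude that they have less circulating interferon-alpha at that stage of infection.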